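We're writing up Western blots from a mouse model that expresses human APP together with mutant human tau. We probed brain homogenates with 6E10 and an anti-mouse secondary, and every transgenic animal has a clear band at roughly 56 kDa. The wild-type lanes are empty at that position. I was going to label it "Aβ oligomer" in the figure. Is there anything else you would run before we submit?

Bands arise wherever an antibody binds, and your transgenics contain two human proteins that wild-type lacks. Mutant human tau mice without human APP can show a 6E10 band around 55 kDa, perhaps from binding to tau itself. Support for this is limited, so test it directly. Repeat the blot with a tau-only transgenic matched for age, region, extraction and, ideally, tau variant. Verify by human tau blotting that it has at least as much tau as your mice. A band in that lane cannot be human Aβ, and would mean leaving yours unassigned until you identify it.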